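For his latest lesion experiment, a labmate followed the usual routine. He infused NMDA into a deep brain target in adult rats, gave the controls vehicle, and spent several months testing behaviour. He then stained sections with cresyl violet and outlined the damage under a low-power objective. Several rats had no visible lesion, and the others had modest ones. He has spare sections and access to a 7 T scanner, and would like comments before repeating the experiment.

His volumes are probably too small. Cresyl violet stains the glia that fill a lesion, so low-power tracing finds only about half of the neuronal loss, and less after months, probably because gliosis recedes. He should remeasure using NeuN.

1. Block free-floating 40 µm sections and incubate in mouse anti-NeuN at 1:2000 for 18 hours at room temperature.
2. Apply biotinylated secondary at 1:500 for one hour, then avidin-biotin peroxidase and diaminobenzidine.
3. Starting at random, outline the neuron-free zone, gliosis included, on every fourth section.
4. Multiply the summed area by 0.16 mm. Add sections if the Gundersen-Jensen coefficient of error exceeds 7%.
5. If tissue has collapsed, also compare spared volume with shams. Where only cresyl violet slides remain, confirm borders at high power.

Next time, he can also find failures before spending months on them. At 7 T, a successful infusion produces a distinct bright region that is largest at one hour, whereas vehicle leaves only a trace.

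1. Scan at one hour with T2-weighted turbo-RARE, using TR 2000 ms, effective TE 48 ms, 0.08 mm pixels and 0.3 mm slices.
2. Check the needle tip's position, outline the bright region, and multiply summed areas by slice spacing.
3. Set a cutoff by matching initial scans, including vehicle controls, to histology.
4. Exclude later NMDA rats below that cutoff before behavioural testing.

He must not report bright volume as lesion size. It runs about fivefold too large, with too much variation between rats for one correction factor.

This advice rests on limited evidence from midline thalamus, and experience elsewhere is mixed. Signal may appear later with weaker magnets or smaller doses, and the stain bias may be smaller in layered structures. He should calibrate for his own setup and compare stains on neighbouring sections, measuring an undamaged structure in both to rule out unequal shrinkage.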